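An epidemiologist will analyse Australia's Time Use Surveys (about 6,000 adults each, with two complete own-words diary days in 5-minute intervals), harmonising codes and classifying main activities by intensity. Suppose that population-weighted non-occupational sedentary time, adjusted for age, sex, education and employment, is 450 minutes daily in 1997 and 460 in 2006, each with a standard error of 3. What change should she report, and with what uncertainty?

The estimated change is 460 minus 450, or 10 minutes daily. The surveys are independent samples, so its standard error is the square root of 3² + 3², about 4.2 minutes, assuming the stated errors reflect the survey design and the two days per person.

Sparse diary entries could distort this if respondents merged brief activities into long blocks. However, lumping that is similar in both years largely cancels, and it can hide short spells of sitting as well as short spells of movement. To explain the increase, its net effect would have to shift by about 10 minutes per person per day between surveys. Both used complete, own-words diaries with the same 5-minute intervals, and the codes are harmonised, so nothing described suggests such a shift. Comparing mean episodes per diary would be a simple confirmation.

She should report an adjusted increase of 10 minutes per day, about 2%, with a 95% confidence interval of roughly 2 to 18 minutes (p ≈ 0.02). This is a small rise in non-occupational sedentary time as classified from main activities, and the interval describes sampling uncertainty.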